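When does a mutant prove too much? Replacing all aromatic residues in the disordered segments of TDP43 prevents the protein from forming droplets and impairs RNA splicing. Droplets seem necessary, until one changes only the phenylalanines, which blocks droplets while leaving splicing largely intact.

A double mutation in the scaffold TKS5 similarly makes lipid binding seem indispensable for reaching endosomes. It also disrupts a protein partnership, and a single substitution that removes just lipid binding has little effect. Both broad mutants bundle separate losses together.

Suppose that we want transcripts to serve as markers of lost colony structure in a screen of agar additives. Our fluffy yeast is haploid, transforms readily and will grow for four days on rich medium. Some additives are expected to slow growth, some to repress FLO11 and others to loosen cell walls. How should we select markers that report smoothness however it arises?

Calibration requires removing one property, and whatever disappears with it will contaminate the signature. Here the broad mutant is flo11Δ. It abolishes structure but also shifts many genes, including its upstream regulators, probably through feedback. Markers chosen from it could track Flo11 loss and miss other routes to smoothness.

Structure can vanish with very little expression change, so calibrate with a narrower mutant, such as cis3Δ. Confirm that two independent isolates are smooth and largely retain FLO11 expression, then sequence them with the parent and two flo11Δ isolates. Shortlist only transcripts that move by similar amounts in both deletions. Expect few, and reject those responding only in flo11Δ, however strongly.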